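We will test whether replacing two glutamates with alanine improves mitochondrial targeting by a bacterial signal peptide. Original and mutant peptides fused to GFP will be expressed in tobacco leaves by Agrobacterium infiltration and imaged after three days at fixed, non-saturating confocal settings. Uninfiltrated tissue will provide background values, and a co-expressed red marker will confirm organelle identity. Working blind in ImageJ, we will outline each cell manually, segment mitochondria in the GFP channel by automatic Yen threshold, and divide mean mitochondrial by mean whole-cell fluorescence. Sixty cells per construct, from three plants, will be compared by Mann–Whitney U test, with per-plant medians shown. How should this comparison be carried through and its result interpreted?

Automatic thresholding works best on bright objects against a distinct background. Tobacco epidermal cells provide this when GFP enters mitochondria, but untargeted GFP in the nucleus and thin cytoplasm also stands out against the dark vacuole. Even a non-targeted construct can therefore score above one. This would invalidate a targeting score if the mask mostly captured other structures, which the red marker will reveal. Such cells should be measured using red-channel masks, applied to both constructs, rather than discarded.

The threshold might also select more mitochondrial area for one construct. However, the numerator is a mean, so additional equally bright mitochondria do not raise it. Including dimmer edges lowers it, while selecting only the brightest organelles flatters the weaker construct. Both tend to shrink a real difference. Mitochondria also occupy little of the cell, so a large, construct-specific change in their abundance would be needed to mimic improved targeting, which is unlikely.

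The comparison can proceed as planned, with background subtracted before division, comparable optical planes and masks checked against the marker. A higher mutant ratio, supported by the Mann–Whitney test and consistent across the three plants, indicates improved mitochondrial targeting. It measures relative enrichment, rather than percentage imported, and similar ratios mean no detectable improvement.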